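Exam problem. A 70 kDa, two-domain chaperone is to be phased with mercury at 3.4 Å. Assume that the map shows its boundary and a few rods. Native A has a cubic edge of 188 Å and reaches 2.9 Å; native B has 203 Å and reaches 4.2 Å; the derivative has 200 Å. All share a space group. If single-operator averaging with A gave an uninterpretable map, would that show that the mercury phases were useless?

Answer. It would not. The test depends on two differently packed copies having the same internal arrangement. Where that assumption fails, a method that forces agreement mixes unrelated features, and can degrade even a sound starting estimate.

A's edge is 6% shorter than the derivative's, removing about a sixth of the volume. Such shrinkage can accompany twisted lobes and displaced helices, which one rigid transformation cannot follow. Domain motion is thus a likely, though unproven, reason for failure. Blaming the mercury would undervalue the phases and might launch a needless derivative screen.

The fairer trial uses B, only 1.5% different in edge, despite its poorer resolution. Place provisional helices in the density-modified map and mask them. In DMMULTI, begin with the molecule in the same orientation and position relative to the symmetry axes, and refine the operator. Look for new secondary structure, without expecting side chains. Return to A afterwards, running molecular replacement with each domain's averaged density separately, and build fully only if the resulting phases make both domains interpretable.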